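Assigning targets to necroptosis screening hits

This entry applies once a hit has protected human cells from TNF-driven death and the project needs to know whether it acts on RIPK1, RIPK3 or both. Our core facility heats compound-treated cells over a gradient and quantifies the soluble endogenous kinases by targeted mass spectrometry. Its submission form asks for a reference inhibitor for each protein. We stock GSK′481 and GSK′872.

Assign RIPK3 binding with purified human kinase domain, and use the facility for cellular RIPK1 engagement.

1. List GSK′481 as the RIPK1 reference, but do not rely on GSK′872 for RIPK3. Despite binding the kinase, it leaves the cellular melting curve overlapping with vehicle, and a different detector should not be assumed to change that.
2. Melt recombinant RIPK3 with SYPRO Orange from 25 to 80 °C at 1 °C per minute, titrating the hit threefold from 30 µM. Include vehicle and 30 µM GSK′872, because the reference does respond in this format.
3. Confirm by ADP detection with 10 nM RIPK3 and 10 µM ATP for four hours, since stabilization alone does not establish inhibition. Use 1 µM GSK′872 for complete inhibition.
4. Record a probable nonbinder only when the hit fails both tests and the reference passes both. Otherwise, an unresponsive assay could pass for selectivity.
5. Inspect any RIPK3 mass spectrometry curves for reproducible shifts. The missing response rests on a few western blot replicates, so small effects remain possible, and other ligands may behave differently.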